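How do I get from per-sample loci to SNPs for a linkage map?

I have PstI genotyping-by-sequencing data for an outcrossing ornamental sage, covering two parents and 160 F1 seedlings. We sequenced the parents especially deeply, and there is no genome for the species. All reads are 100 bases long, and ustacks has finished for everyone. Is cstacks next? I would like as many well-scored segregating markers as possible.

Accepted answer: Run it only as a baseline. It can drop most shared tags with no error message, and deep libraries like your parents' are particularly vulnerable.

For your reference, put everyone's consensus sequences in a single FASTQ, using names like `seedling12_locus45` and one high quality value throughout. Feed that back into ustacks with `-m 1 -M 2 -N 4`. You need `-m 1` because every "read" is now an assembled locus. Keep clusters represented in at least half the individuals.

Next, blastn those tags against each other and keep just one from each set matching at 98% or better. Otherwise, a heterozygous parent's alleles can map to different tags, hiding exactly the markers you want. Then align the trimmed reads with Bowtie 2 and call with GATK, asking for about eight reads per genotype.

The evidence is thin and predates current releases, so check that you recover nearly all the baseline's shared tags. If cstacks copes with your data, you won't gain much.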